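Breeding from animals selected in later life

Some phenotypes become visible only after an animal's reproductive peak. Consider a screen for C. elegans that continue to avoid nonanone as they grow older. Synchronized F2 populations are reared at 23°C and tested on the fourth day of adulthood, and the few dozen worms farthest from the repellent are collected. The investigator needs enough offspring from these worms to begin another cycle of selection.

The natural first attempt is to rear the worms without drugs and supply males after the assay. Males are indeed needed, since the hermaphrodites have used up most of their sperm. The weakness lies in assuming that FUdR, the DNA synthesis inhibitor used to suppress progeny in aging cultures, must do lasting harm to fertility. Given transiently as adulthood begins, it can increase the number of offspring from a later mating.

Expose the population to 25 µM FUdR from 48 until 72 hours after egg preparation, then wash it onto seeded, drug-free medium. Select at 144 hours without sodium azide, and mate the chosen worms with unmutagenized Day 1 males. Because treatment precedes selection by several days, it must be planned for the entire population.

This practice rests on limited evidence, and its mechanism is unknown. Before a large screen, count viable progeny and fertile mothers among treated and untreated wild type, both mated and unmated. Do not assume that longer exposure or later mating will also work, and remember that the drug may distort screens for germline or DNA replication traits.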